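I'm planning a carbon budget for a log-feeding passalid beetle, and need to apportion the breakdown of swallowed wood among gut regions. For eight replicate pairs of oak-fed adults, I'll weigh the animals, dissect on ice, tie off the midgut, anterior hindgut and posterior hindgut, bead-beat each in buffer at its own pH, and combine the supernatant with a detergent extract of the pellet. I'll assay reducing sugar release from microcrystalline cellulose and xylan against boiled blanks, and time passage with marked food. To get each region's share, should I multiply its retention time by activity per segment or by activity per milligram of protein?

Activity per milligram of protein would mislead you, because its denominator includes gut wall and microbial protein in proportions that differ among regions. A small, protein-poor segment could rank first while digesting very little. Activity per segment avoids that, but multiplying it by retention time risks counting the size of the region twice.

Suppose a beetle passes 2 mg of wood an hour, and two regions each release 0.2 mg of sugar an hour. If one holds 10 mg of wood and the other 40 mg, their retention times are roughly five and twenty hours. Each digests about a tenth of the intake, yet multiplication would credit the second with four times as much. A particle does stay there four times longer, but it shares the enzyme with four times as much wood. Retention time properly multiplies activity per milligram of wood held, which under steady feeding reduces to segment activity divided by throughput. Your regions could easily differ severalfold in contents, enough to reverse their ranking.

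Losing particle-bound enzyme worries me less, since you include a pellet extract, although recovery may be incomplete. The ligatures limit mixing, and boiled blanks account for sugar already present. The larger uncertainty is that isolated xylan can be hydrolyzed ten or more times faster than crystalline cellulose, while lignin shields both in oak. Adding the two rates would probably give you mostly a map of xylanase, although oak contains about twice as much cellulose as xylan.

Before turning either rate into a share, ask how much of the measured enzyme could reach the wood in a living beetle. Your homogenate includes the gut wall, yet midgut particles are held inside the peritrophic membrane. Enzymes within or attached to the epithelium would act in your assay although they probably never touch those particles. If hindgut enzymes come mostly from microbes among the food, whole segments would overcredit the midgut, and no choice of denominator would fix that. I can't predict the size of the bias, but separating the fractions will measure it.

Open each segment, including the midgut's membrane, and gently rinse the fluid and wood into one tube, putting the wall in another. Extract both as planned, keeping the detergent step for particle-bound enzyme. Calculate shares from total luminal activity per region, with no retention multiplier, and report the walls separately. Keep cellulose and xylan apart, and apply their shares to each polymer's loss between food and frass, treating the resulting budget as an estimate.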